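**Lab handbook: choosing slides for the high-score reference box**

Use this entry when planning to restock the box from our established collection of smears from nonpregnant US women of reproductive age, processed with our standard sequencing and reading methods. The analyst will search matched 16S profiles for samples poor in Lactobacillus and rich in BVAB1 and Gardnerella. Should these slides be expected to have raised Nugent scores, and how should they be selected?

Yes, expect raised scores. Scarce Lactobacillus is an unreliable guide when Gardnerella and BVAB1 are also scarce, as in type IV-C, where Enterococcus- and Staphylococcus-dominated samples often score 0–3. These candidates are rich in both Gardnerella and BVAB1, so they fall outside that group and the usual reading applies.

1. Confirm that each profile passes routine quality checks and meets the search criteria, because the expectation rests on which bacteria are abundant as well as which are scarce.

2. Match each slide to the sequenced visit, since a woman's community can change between visits.

3. List the candidates as likely to score high. Few lactobacilli earn up to four points, Gardnerella-like rods add up to four, and curved rods add up to two.

4. Discard faded or overly thick smears, because reference slides must show clear morphotypes.

5. Read each remaining slide in the normal way, as its label must carry an exact score.

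Proceed with the BVAB1- and Gardnerella-rich shortlist, and stock the box with the clearest slides scoring 7–10.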